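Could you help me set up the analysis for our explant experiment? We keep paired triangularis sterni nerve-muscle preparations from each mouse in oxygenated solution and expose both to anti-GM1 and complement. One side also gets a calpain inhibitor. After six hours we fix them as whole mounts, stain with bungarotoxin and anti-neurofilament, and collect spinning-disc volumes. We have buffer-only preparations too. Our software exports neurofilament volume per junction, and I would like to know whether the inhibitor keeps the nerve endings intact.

I would base the comparison on whether the branches remain connected. Your software adds up stained voxels whether they form an arbor or a heap of debris, and anti-GM1 injury can leave plenty of stained debris at six hours. Equal volumes could conceal a protective effect.

The support for this is slim and comes from diaphragm sections, so begin by viewing injured and buffer-only explants together. See whether the stain breaks up or vanishes, note how much irregularity incubation alone causes, and lock your reference images.

Next, hide the treatment labels and mark at least 100 junctions per preparation using just bungarotoxin. Trace each terminal through its volume and assign it to continuous, fragmented or unstained. Disconnected pieces belong in the injured count however much space they fill.

Divide the continuous count by the total and multiply by 100. Analyse the within-mouse differences in that percentage, and present the other two categories and volume alongside it. Finally, get an independent blinded rescore and verify that both sides bound similar amounts of antibody.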